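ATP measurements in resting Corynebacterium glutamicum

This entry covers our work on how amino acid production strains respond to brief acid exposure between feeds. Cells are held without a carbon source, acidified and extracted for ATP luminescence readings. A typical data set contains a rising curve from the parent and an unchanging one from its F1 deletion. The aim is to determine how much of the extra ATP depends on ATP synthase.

Run an FO deletion as well as the F1 deletion, and test every starved suspension with glucose before accepting either as background. Losing F1 can leave starved cells unable to make much ATP even by substrate-level routes, while cells lacking FO may remain competent and still respond to acid. These effects are unexplained and may differ between species, so let step 5 decide.

1. Verify both deletions and match the growth pH and aeration of all strains, so that culture history does not confound the comparison.
2. Starve the strains in parallel to lower their ATP. Start with about three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, plus 2 mM magnesium sulfate. These are Zymomonas conditions and may need adjusting.
3. Prepare three tubes per batch in 10 mM phosphate, whose weaker buffering eases acidification. Give them a mock addition, glucose to 5 mM, or HCl titrated for a 3.5-unit drop. Never omit glucose, because colony counts and sequencing do not show whether starved cells can make ATP promptly.
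4. Calculate R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock to remove handling effects. List amounts per biomass beside fold changes, since starting levels can vary.
5. Judge the glucose tubes before the acid tubes. Glycolysis needs no synthase, so a response far below the parent's signals wider impairment and makes a flat acid curve inconclusive.
6. Take R(parent) − R(mutant) after acid only for mutants with normal glucose responses. This provisionally measures ATP requiring the intact enzyme. Log any mutant rise as unexplained, and assign no share if both mutants fail.
7. Assay hydrolysis in washed membranes, including parent material exposed to 100 µM DCCD for 30 minutes to inhibit FO. This reveals whether the FO deletion retains active F1, although it cannot show that this F1 makes ATP.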